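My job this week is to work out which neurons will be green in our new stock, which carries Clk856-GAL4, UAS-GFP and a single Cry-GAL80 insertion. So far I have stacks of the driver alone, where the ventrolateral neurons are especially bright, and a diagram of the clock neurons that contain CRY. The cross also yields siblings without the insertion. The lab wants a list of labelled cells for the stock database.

I cannot just cross off the CRY-positive cells. GAL80 inhibits GAL4 by binding it, so my brightest cells may escape. With DvPdf-GAL4, one Cry-GAL80 copy blocks the fifth s-LNv and CRY-positive LNd but spares the CRY-containing, PDF-positive s-LNvs. My driver could behave differently.

I will pencil in moderately driven CRY-positive cells as lost, CRY-negative cells as retained, and the bright ones as uncertain. Then I will image both sibling classes identically, identify cells with PDF and PER antibodies, and score fibres and cell bodies. Only that observed pattern goes into the database.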